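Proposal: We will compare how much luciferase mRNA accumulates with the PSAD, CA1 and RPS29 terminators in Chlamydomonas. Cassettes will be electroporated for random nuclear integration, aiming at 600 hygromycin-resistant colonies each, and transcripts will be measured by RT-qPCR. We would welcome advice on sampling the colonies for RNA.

Review: Your selection establishes survival, which leaves open whether the survivors make what you measure. Combining a few producers with many nonproducers can leave mostly assay background, and a bigger sample won't improve the proportion. Here, colonies with silent reporters could make unequal terminators appear equivalent.

Unscreened Chlamydomonas pools are often dominated by such colonies, which probably explains why RT-qPCR can overlook differences evident by luciferase. Support is thin and varies between laboratories, so establish whether it applies to you, particularly as terminators can change the fraction expressing.

Please add a luciferase screen of about 160 randomly picked colonies for every terminator. Where positives are scarce, take each construct's five best, retest them after expansion, and extract them separately. Confirm that amplification is well clear of parental and no-reverse-transcriptase controls. Present mRNA among top expressers and the fraction expressing as two distinct results.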